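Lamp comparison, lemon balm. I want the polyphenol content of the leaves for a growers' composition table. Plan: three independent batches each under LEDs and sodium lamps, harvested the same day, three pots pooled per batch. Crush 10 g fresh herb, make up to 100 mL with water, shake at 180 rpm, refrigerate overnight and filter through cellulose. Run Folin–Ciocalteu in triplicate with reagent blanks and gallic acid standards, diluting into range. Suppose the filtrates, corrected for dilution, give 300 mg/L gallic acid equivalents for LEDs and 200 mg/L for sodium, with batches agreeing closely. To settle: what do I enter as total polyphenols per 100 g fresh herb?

The arithmetic gives 300 mg gallic acid equivalents per 100 g for LEDs and 200 mg for sodium. But are these totals? Cold water leaves much phenolic material in crushed tissue, and active polyphenol oxidase has all night to destroy rosmarinic acid, lemon balm's main phenolic. Losses could be severalfold and could differ between lamps, so even the ratio is uncertain. Close batches only show that the extraction repeats.

These figures can only go in as cold-water-extractable phenolics. For the total column, freeze fresh leaves in liquid nitrogen, grind, extract repeatedly with 70–80% methanol until little more comes out, and assay the pooled extracts.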